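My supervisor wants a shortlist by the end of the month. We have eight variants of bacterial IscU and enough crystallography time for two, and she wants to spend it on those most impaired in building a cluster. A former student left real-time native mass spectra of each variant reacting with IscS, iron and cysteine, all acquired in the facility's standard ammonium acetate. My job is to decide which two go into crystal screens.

The shortlist depends on a rate ranking, and I cannot trust these files to supply one. Acetate inhibits IscS-driven assembly. When sulfur delivery is the bottleneck, a defective scaffold may keep pace with a healthy one, so simply fitting the old curves could send us after the wrong structures. I need new runs in 200 mM ammonium formate, pH 8.0.

I will strip zinc comparably from all eight variants and the wild type, or blocked iron sites could pass for a defect. Scaffolds and enzyme then go into deoxygenated formate, with the glovebox under 2 ppm oxygen. The recipe is 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, triggered by 0.2 µM IscS. Raising the enzyme would bury the product among +32 Da sulfur adducts, and taking IscU past 15 µM might plug our nebulizer.

Next comes the check that protects the decision. Assembly in formate still lags behind that in 50 mM Tris, 150 mM NaCl, pH 8.0, so I will run every protein in both, using anaerobic cuvettes at 456 nm. With the traces scaled as ε = A/(IscU concentration × path length), the formate-to-Tris ratio of initial slopes tells me what the buffer costs. A variant that looks poor in only one buffer is a doubtful candidate.

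For MS, each fresh mixture goes straight to the source for 25–30 minutes, with its dead time written down. The share of IscU signal carrying a cluster should rise in step with the absorbance. I will count the species near +174–176 Da once it shows shifts of about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. Sulfur adducts alone do not count, as they appear without iron.

I will nominate the two variants that are consistently slowest, and present their rates as formate comparisons that need not match those in a cell.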